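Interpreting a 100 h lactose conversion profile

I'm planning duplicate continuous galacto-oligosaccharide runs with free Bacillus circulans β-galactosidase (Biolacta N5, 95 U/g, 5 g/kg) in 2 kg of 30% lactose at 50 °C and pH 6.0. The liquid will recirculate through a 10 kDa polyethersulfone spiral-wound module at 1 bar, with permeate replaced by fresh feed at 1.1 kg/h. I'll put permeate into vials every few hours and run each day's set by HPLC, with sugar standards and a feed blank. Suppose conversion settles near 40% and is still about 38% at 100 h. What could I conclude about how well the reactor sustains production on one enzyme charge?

The residence time is about 1.8 hours, so 100 hours replaces the contents 55 times. Could leaked enzyme keep working in the vials and hide a decline? This enzyme is roughly ten or more times the membrane cutoff, so passage should be tiny. Even 1% passage would add little conversion in a day at room temperature, while washing out roughly 40% of the charge over the run, so leakage could not prop up the profile.

If both runs agree, you can conclude that one charge sustains production well for 100 hours, retaining about 95% of its settled conversion and converting roughly 13 kg of lactose with 10 g of enzyme preparation.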